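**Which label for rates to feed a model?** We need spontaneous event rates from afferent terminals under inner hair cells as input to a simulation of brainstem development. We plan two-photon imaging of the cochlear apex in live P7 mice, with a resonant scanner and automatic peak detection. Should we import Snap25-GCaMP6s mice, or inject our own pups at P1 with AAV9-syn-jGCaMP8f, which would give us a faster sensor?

**Best answer.** Your model will take a count of peaks from very small structures and treat it as the true rate. Whenever events must rise above noise to be counted, the count depends on signal strength as well as on how often they happen. A tiny, faint source delivers few photons, and its smaller events go unrecorded without any sign that they are missing.

Here the source is a single terminal, and its brightness depends on how much indicator it holds. With that neonatal injection, expect roughly a tenth of the event frequency seen in transgenics. Weak expression is probably responsible, although it hasn't been separated from differences in sensor and mouse line. Your simulated brainstem would receive far too little input, and you might decide that spontaneous activity is too sparse to shape it.

Import the Snap25-GCaMP6s mice. For baseline rates, having enough indicator matters more than having the latest one. Record each field for at least five minutes, covering both the pillar and modiolar sides. Pool each hair cell's terminals, merge peaks within one second, and look for around 1.6 transients per minute per hair cell. If you get several times fewer, plot rate against resting brightness and noise before passing any numbers to the model.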